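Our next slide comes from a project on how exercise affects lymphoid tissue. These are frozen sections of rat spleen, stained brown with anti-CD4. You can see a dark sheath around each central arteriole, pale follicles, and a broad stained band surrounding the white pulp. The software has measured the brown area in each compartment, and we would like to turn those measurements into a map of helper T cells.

That outer band is the marginal zone, and its color comes mainly from B cells. Most rat marginal zone B cells express CD4, nearly half about as strongly as T cells, although those of mice do not. Follicular B cells stay unstained. Adding up the brown area therefore exaggerates T-cell territory.

Co-stain for CD3, and map only cells bearing both CD3 and CD4 as helper T cells. Then pair CD4 with IgM or HIS57 to confirm the identity of the band in your own strain.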